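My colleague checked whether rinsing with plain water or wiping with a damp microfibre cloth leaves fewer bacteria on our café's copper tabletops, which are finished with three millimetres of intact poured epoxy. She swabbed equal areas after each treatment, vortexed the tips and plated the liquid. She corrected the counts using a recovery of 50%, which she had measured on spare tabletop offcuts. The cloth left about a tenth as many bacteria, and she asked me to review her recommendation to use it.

The usual approach is to divide swab counts by a recovery fraction, and its weakness is that the fraction may not hold for the cells being sampled. Bare copper is a serious example. Cells injured by the metal seem to die during swabbing and elution, although they can recover on a contact plate. Contact counts may then be 100–1,000 times higher, and a recovery figure borrowed from an inert surface badly understates the survivors.

That requires the bacteria to be exposed to copper. On these tables they sit on three millimetres of unbroken epoxy, which keeps both the metal and its ions away from them. The sampled surface is effectively plastic, and her recovery was measured on the same finish.

Her calculation should go ahead unchanged. She should divide each count by 0.5, express it per unit area, and compare the mean log10 counts for the two treatments, with their variation between tables. The correction cancels in that comparison, leaving about a one-log advantage for the cloth. No copper adjustment or additional contact plating is needed.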